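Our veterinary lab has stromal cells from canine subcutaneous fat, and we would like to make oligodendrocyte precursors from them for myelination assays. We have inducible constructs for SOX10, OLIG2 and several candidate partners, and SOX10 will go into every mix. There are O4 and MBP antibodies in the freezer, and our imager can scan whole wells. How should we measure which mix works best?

The usual approach is to count O4-positive cells, but that can reward incomplete conversion. In rat adipose stromal cells, Sox10 alone drives proliferation and O4 expression in cells that stay flat. MBP is no remedy, because it is already detectable in the starting cells, as are MOG, CNPase and O1. Myelin-associated glycoprotein (MAG) works better there, being initially absent and appearing unusually early.

That evidence comes from one laboratory, with qualitative staining comparisons, so establish markers and timing afresh for dog cells.

1. Check that your antibodies recognize the canine antigens. Run vector-only and SOX10-only wells in the screening medium, and reject any ranking marker that either expresses widely. This step matters most.
2. Keep the transgenes on in serum-free medium with EGF, bFGF and PDGF-AA.
3. Fix parallel plates at about four and six weeks in 4% paraformaldehyde for ten minutes. Rat cells need three to four weeks to begin converting, so keep spare plates in case yours are slower.
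4. Stain MAG and nuclei, permeabilizing if the antibody requires it. Stain O4 in unpermeabilized sibling wells for support.
5. If MAG passes the controls, set its threshold from vector-only wells. Scan whole wells and count MAG-positive cells with small somata and branched processes as converted.
6. Rank by 100 × converted cells / intact nuclei, compared with SOX10 alone. Report colony counts and the SOX10-positive fraction too, because selective growth affects percentages.

For the best mixes, test endogenous OLIG2 with untranslated-region primers, and look for connexins 29 and 47. Schwann cells also make MAG, so check myelin protein zero and periaxin. Withdraw the inducer for two weeks to test stability, and confirm ensheathment of multiple axons in neuronal coculture. Compact myelin has not been shown consistently even with rat cells, so verify it before building assays that depend on it.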